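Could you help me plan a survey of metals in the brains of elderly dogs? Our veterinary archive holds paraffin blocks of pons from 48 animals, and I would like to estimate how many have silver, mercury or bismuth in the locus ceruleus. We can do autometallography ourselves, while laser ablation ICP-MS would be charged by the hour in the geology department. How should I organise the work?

The usual approach is to stain everything and map only the positives, but that counts every unstained animal as metal-free without checking. In paraffin sections of adult human locus ceruleus, roughly half or more of stain-negative cases map silver, mercury or bismuth, most often silver, even though the stain is more sensitive. Stained cases can also map none of them. That rate may not apply to dogs, so treat it as a risk to check.

1. Cut adjacent sections for staining and mapping, plus a spare. Prepare a processing blank and include a positive control.

2. Stain every case. Locate the nucleus on the stained slide and mark the same side for ablation, since metal can vary between sides.

3. Put about six stain-negative dogs in the first ablation run. Measure mercury, bismuth, silver-107 and silver-109.

4. Examine those maps. Signal that follows the anatomy and exceeds the blank, with silver isotopes near their natural 52:48 ratio, means the stain misses metal. Signal in the blank, only at edges or with the wrong ratio suggests artefact. Six negative maps with a working control suggest that fewer than half of your unstained dogs would map positive, but allow rarer misses.

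5. Since you want a count of carriers, map the remaining dogs whatever their staining result.

6. Where both methods are positive, treat the mapped elements as candidates for the metal in the grains. Even a silver-only map could conceal mercury below the mapping limit. Before attributing grains to silver, treat the adjacent spare with potassium cyanide to remove silver, under your institution's cyanide safety procedures, and repeat the stain. Loss of grains supports silver, while persistence points to mercury or bismuth.

Budget for 48 maps, and report how many dogs are positive by both methods, by stain only, by map only and by neither.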